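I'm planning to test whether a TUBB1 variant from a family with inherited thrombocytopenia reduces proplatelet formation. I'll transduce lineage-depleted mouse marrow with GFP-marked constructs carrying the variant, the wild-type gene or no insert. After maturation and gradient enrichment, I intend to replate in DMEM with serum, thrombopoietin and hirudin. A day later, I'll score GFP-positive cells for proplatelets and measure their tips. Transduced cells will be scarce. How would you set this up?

Settle the medium for that last day first. In some mouse marrow cultures, and perhaps many, mature megakaryocytes form proplatelets in greater numbers when serum is left out. Replating in serum could therefore waste scarce cells and make a partial defect harder to see. Findings aren't uniform across labs, so build in a pilot.

1. Transduce with the wild-type construct, and mature the cells for 72 hours in DMEM with serum, 50 ng/mL thrombopoietin and hirudin.
2. Enrich on your density gradient and divide the cells in two.
3. Wash one portion into your planned medium, including hirudin, and the other into medium lacking serum. Use the same cell density and thrombopoietin in each. The serum-free portion can go without hirudin, as the increase doesn't require it.
4. After 24 hours, count live GFP-positive megakaryocytes and the subset with proplatelets. Divide the second count by the first to get the fraction, but keep the raw counts too. The fraction goes up whenever round cells are lost, even if no extra cells form proplatelets.
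5. Repeat until you have three independent preparations. Choose serum-free medium only if the number and fraction both increase and survival is acceptable.
6. Run all three constructs together in the chosen medium, and score them blind. Marrow cells make more tips, of smaller diameter, without serum, so a comparison across media could pass for an effect of the variant.

If the pilot shows no benefit, the first thing to try is 50 nM palbociclib for 24 hours in your serum-containing medium, alongside a DMSO control. This CDK4/6 inhibitor increases proplatelet formation in mouse marrow cells. Should you use it, give it to every construct group.

If the pilot confirms the gain, compare variant, wild type and empty vector without serum for the final 24 hours.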